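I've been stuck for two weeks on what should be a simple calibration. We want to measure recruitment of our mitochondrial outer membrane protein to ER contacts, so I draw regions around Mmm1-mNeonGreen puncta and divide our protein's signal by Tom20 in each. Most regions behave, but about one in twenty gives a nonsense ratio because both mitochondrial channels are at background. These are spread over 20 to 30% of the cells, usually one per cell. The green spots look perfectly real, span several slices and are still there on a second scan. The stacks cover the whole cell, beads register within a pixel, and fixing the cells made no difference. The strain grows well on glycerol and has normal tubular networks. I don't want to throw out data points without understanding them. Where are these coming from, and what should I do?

These are most likely real Mmm1 foci that aren't at mitochondria. In a minority of cells, C-terminally tagged Mmm1 forms spots that lie away from mitochondria and lack the other ERMES subunits. Mmm1 is anchored in the ER, so a spot need not be a complete ERMES contact. Your checks already argue against movement, misregistration and noise.

Whether these clusters reflect aggregation, stress or another function of Mmm1 is unknown. Growth on glycerol only shows that enough of it works. Less likely, your spots could be at another organelle, particularly peroxisomes, which can associate with ERMES, or be vacuolar cargo or autofluorescent granules.

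To confirm, replace your protein's channel with tagged Mdm34, keeping Tom20. About 100 cells should give you 20 to 30 stray spots, which I would expect to lack Mdm34. Also look at the raw images for vacuolar spots and image a strain lacking mNeonGreen at identical settings to exclude autofluorescence. If doubt remains, try tagged Pex3, since consistent overlap, especially if they move together, points to peroxisomes. Changing the tag on Mmm1 is unlikely to help, because stray foci form with different tags.

You can finish the calibration meanwhile. These regions contain no detectable mitochondrion, so you are dividing noise by noise. Make a mask from Tom20 alone, starting at about three standard deviations above local background, and accept only puncta centered within it or about 200 nm from its edge. Measure both background-subtracted channels within the masked part of each region. Never filter on your protein's signal, since that would remove real contacts with poor recruitment. Apply the same rule everywhere and report the excluded fraction per condition.

For recruitment, divide each contact's ratio by the ratio along the same cell's remaining tubules, so that one means no enrichment. For future strains, or if the stray fraction changes with your treatments, use Mdm34 or Mdm12 tagged at the C terminus at its native locus as a more reliable contact marker, keeping the same mask.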